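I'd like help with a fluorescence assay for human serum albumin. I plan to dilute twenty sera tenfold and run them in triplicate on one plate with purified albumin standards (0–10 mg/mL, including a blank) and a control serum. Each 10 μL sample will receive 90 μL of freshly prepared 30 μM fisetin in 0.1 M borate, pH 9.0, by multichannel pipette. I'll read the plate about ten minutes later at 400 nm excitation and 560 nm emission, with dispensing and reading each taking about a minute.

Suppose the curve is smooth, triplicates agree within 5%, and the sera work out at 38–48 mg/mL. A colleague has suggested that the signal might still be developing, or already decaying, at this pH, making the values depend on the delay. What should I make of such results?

The amounts in each well set the scene. Serum at 38–48 mg/mL, diluted a hundredfold overall, gives roughly 6–7 μM albumin, and the top standard gives 15 μM. Fisetin is at 27 μM, about fourfold above the samples and nearly twofold above the top standard. Probe depletion could bend the upper curve, but the diluted sera sit near the middle, at 3.8–4.8 mg/mL, where a fit that follows any curvature will serve.

A still-developing signal is unlikely to matter. Even with a modest assumed association constant of 10^5 per molar per second, binding at this fisetin concentration takes under a second. Mixing is slower, but a mixed well should settle long before 600 seconds have passed.

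Decay is more credible, because fisetin is partly deprotonated at pH 9 and can oxidise in air. However, standards and sera receive the same fresh reagent and age together, so a shared fractional loss cancels in calibration. What remains is the difference in age between wells, about a minute or less if reading follows dispensing order, and two minutes at worst. As a rough illustration, a 30-minute signal half-life would give about 2% error per minute of mismatch. A 10% error from one minute would require a half-life near seven minutes. Sera could decay differently from standards, but serum is only 1% of the well, the borate fixes the pH, and the emitting complex is the same in both, so a large difference is unlikely. Tight triplicates alone would not exclude such a bias, whereas the control serum would reveal it.

The results can be taken as valid albumin estimates, provided the control serum matches its assigned value, and 38–48 mg/mL lies within the usual adult range of about 35–50. The raw signal may drift, but the calibrated values should change little. Keeping fresh reagent, same-plate standards and matching dispensing and reading order is sufficient.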